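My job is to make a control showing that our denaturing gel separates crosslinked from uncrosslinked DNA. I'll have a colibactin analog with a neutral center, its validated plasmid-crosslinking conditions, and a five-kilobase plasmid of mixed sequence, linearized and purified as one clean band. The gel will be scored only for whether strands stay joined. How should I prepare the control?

Supercoiled DNA could confuse the bands, but this plasmid is already linear.

I do notice that my reagent lacks one of its parent's recognition groups. That can reverse a preference, probably by removing both attraction to the native site and exclusion from others. A neutral colibactin analog may favour GC centers and nearly ignore a short AT-rich target.

For that to hurt me, the crosslink's location would have to matter. This plasmid offers plenty of both kinds of site, and one crosslink anywhere joins its strands. So I'll use the standard conditions, with no sequence panel. I'll treat one portion, give another solvent alone, denature both and run them side by side, looking for the slower crosslinked band.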